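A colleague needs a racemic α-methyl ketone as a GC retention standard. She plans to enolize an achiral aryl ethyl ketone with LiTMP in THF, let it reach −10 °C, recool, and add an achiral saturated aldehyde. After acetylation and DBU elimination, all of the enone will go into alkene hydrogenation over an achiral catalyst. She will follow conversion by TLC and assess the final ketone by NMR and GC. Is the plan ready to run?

Yes, it is. The one feature that might give a reviewer pause is the warm enolization. When complex polyketide ethyl ketones are coupled to saturated aldehydes with this base, going above −30 °C produces about 3:1 E/Z after elimination, whereas stopping at −50 °C gives excellent E selectivity. That ratio comes from few examples, and the effect isn't established for simple ketones like hers.

Here, however, the double bond is going to be hydrogenated. Both partners and the catalyst are achiral, and the product has just one stereocentre, so the E and Z enones give the same racemic ketone. Whatever governs their ratio, it cannot change the identity of her standard. Comparing cold and warm enolizations for geometry would answer a question she doesn't have.

She can work through the route in the ordinary way.

1. Form the enolate as planned, judging the conditions only by conversion and yield.
2. Recool, add the aldehyde dropwise and follow the addition by TLC. Quench with aqueous bicarbonate and chromatograph, keeping all the aldol diastereomers together.
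3. Acetylate in THF at 0 °C for 30 minutes with acetic anhydride (4 equivalents) and DMAP (5 equivalents). Quench with pH 7 buffer and purify.
4. Eliminate with DBU (35 equivalents) in THF at room temperature overnight, then quench with the same buffer. If two enone isomers appear on the column, collect both, since discarding either wastes good precursor.
5. Hydrogenate the combined material, checking that all the enone has been consumed and that the carbonyl survives.
6. Purify the saturated ketone and confirm its identity and purity by NMR and GC.

A poor aldol yield would be a reason to revisit the enolization, but a second set of vinyl signals from the Z enone would not. She should go ahead with the plan as written.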